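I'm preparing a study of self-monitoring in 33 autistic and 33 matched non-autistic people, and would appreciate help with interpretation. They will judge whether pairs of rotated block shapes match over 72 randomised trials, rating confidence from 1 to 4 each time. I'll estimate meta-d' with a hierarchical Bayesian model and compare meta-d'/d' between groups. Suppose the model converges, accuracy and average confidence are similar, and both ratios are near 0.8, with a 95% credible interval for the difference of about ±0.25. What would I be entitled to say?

Let's start with how much information we have. If accuracy is around 75 to 80 percent, each person makes roughly 14 to 18 errors, and d' is about 1.5. That gives an individual M-ratio an uncertainty of very roughly 0.4. With 33 people per group, the standard error of the difference is around 0.1, or somewhat more with real individual variation. So an interval of ±0.25 is about what we should expect. We would run short of errors if accuracy approached 95 percent, leaving only three or four each, but that would be obvious in the data and is unlikely with reasonably difficult rotations.

Next, could rating habits distort the comparison? The model fits confidence criteria separately, which absorbs most of the tendency to rate high or low. Some dependence remains, particularly when someone uses almost nothing but 4s. To hide a difference of, say, 0.2, however, that residual effect would have to be large and unequal between groups. We have similar average confidence and similar accuracy, so there is little to drive it. A look at the rating distributions is enough, and I would not discount the result on this ground.

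Now we put the interval beside the estimate. A ratio of 0.8 means confidence separates right from wrong answers as well as it would for an ideal observer with 80 percent of the measured sensitivity. A difference of 0.25 is about 30 percent of that value, so our interval still includes ratios such as 0.7 versus 0.9.

We can therefore say that both groups monitored their performance fairly well, with no evidence of a difference in metacognitive efficiency on this mental rotation task. Differences much larger than 0.25 are unlikely, while small or moderate ones remain possible in either direction. We cannot claim equivalence, or extend the finding to self-monitoring in memory, social situations or daily life.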